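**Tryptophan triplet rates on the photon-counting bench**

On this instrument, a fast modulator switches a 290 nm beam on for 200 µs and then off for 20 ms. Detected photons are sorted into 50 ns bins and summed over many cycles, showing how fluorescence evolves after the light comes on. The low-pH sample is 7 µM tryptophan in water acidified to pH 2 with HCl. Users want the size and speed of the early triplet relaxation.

The detail that matters is that this acidic sample has no buffer. Its fluorescence will grow from about 0.5 to 10 µs after switch-on, most likely as light slowly redistributes the protonation forms. That growth obscures the triplet whether photons are binned in time or averaged over pulses.

1. Replace the sample with one containing 40 mM HEPES (9.53 g/L). It works far beneath its normal pH range, apparently by letting protons exchange much faster than the triplet relaxes.
2. Titrate to pH 2 before filling to the mark, because HEPES consumes acid.
3. Collect traces spanning 0–40 mM with the beam at its strongest. Proceed once their shape no longer depends on concentration, as leftover growth may merely make a decay look shallower.
4. Record at several intensities, because triplet entry depends on excitation while triplet decay does not.
5. Fit the traces with two slower components alongside the triplet, so that radicals and other dark species are not counted as triplet. For triplet amplitude A and relaxation rate λ, the entry rate is Aλ and the decay rate is (1 − A)λ.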